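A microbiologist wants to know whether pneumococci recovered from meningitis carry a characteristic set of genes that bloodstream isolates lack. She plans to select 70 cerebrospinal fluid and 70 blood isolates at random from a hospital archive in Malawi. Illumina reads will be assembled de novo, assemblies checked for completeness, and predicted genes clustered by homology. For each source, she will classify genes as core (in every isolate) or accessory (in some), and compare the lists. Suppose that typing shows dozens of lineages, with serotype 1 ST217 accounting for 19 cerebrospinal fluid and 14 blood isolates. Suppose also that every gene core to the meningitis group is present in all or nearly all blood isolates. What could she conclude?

Let's draw what the comparison responds to: whether a recognisable member of each gene family appears in each assembly. If meningitis required a special set of genes that bloodstream isolates lack, we would see clusters in all 70 cerebrospinal fluid isolates that were absent from many blood isolates. If there were no such set, we would see essentially the same core in both, with a few genes slipping off either list through occasional deletions or assembly gaps. Her result matches the second picture.

Could ST217 be hiding a difference? It makes up 27% of one group and 20% of the other, so it is neither dominant nor badly unbalanced. More importantly, core membership depends on presence in every isolate, and adding near-identical genomes barely changes that intersection. We still have 51 and 56 other isolates spanning dozens of lineages. For the clone to make a meningitis gene look nearly universal in blood, it would have to account for nearly all the blood isolates, and it accounts for a fifth.

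We should also remember that pneumococci usually reach the meninges through the blood, so some blood isolates may come from patients who had, or would have developed, meningitis. That could dilute a modest association. To erase an all-or-nothing difference, though, it would have to apply to almost the whole blood group, which is unlikely.

She can therefore conclude that meningitis and bloodstream isolates in this collection share essentially the same core genome, with no evidence of a gene set common to all meningitis isolates and lacking from blood isolates. We would keep the claim at that level, because comparing core lists does not test allelic variants, expression, or accessory genes that merely raise the odds of meningitis in some lineages.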